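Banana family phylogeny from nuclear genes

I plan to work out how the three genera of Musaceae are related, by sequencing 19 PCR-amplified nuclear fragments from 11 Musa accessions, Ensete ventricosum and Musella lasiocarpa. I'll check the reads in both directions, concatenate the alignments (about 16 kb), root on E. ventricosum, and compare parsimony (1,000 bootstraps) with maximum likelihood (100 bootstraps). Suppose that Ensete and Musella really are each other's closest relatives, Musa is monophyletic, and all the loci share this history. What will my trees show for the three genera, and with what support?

The root is being placed on Ensete ventricosum, which is one of the three genera whose relationships you want to determine. Parsimony and standard likelihood models infer unrooted trees, so this choice supplies the order of branching by assumption.

Under your supposed history, the unrooted tree has a branch separating Ensete and Musella from all 11 Musa accessions. With about 16 kb of concordant sequence, both methods should recover it, probably with bootstrap support at or near 100%. The true root lies on that branch. Moving the root onto the branch leading to Ensete makes the same tree read as (Ensete, (Musella, Musa)).

Your trees will therefore show a strongly supported, monophyletic Musa, with Musella apparently its sister and Ensete outside both. Some programs will draw a three-way split at the base instead. Neither drawing can show the true Ensete plus Musella clade. The apparent Musella plus Musa group has no meaningful bootstrap value, because separating one tip from all the others is a split present in every possible tree. Any 100% displayed there is automatic, and agreement between the methods adds nothing on this point.

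To resolve the genera, add outgroups from other families of Zingiberales, such as Heliconia, Strelitzia and a ginger, and root on those. Ensete and Musella should then appear as sisters, together sister to Musa, with support that actually tests the relationship.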